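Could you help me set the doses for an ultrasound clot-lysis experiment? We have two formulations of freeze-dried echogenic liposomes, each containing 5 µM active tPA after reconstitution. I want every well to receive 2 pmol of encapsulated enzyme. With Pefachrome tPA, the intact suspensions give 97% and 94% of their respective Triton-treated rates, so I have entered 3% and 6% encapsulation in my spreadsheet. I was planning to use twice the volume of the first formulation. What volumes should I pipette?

Remeasure both percentages before setting volumes. Enclosed tPA can cleave small substrates in these liposomes without lysis, so your subtraction may miss most of it. Both the doses and their twofold ratio could be wrong. Use PAI-1, a protein inhibitor that reaches only exposed enzyme.

1. For each formulation, prepare four equal-volume tubes in 20 mM HEPES, 130 mM NaCl, pH 7.4. A receives buffer, B PAI-1, C Triton, and D both. Treat matched free tPA identically.
2. Give C and D 0.5% Triton X-100 for five minutes at room temperature. Then give B and D a fourfold molar excess of active PAI-1 over total tPA for another five.
3. Dilute 40-fold, then serially, in buffer with 1 mg/mL BSA.
4. Combine 100 µL with 100 µL of 2 mM substrate. Take blank-corrected initial slopes at 405 nm, using dilutions where rate tracks concentration.
5. Calculate the enclosed fraction as **f = B/A**. Report D/C as background, expecting a few percent.

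Activity remaining in B may look like failed inhibition, but it is the pool you want to dose. Trust it if free tPA is almost fully inhibited, D lies well below B, and extra PAI-1 lowers B no further. This establishes shielding, without proving that the enzyme sits in the lumen.

Laboratories do not all find the same substrate access, so correct C for Triton's effect on free tPA and compare it with A. If it is clearly higher, use f = 1 − (A − B)/C with that corrected value.

Your stocks contain 5 pmol/µL, so **pipette 2/(5f) µL per well**. For example, an f of 0.16 would require 2.5 µL. Each dose also carries external tPA, so include a free-enzyme control matching that amount. If you wash the liposomes first, remeasure both concentration and f, since washing can remove about half the activity.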